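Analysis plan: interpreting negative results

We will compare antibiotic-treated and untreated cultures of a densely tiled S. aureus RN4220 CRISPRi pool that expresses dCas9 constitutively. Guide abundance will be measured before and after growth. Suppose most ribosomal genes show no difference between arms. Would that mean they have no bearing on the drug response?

Most analysts would consult the strong coding-strand guides and say yes. However, many ribosomal ones drop out regardless of treatment, while mild template-strand guides persist and often gain under several bactericidal drugs.

We will retain coding-strand scoring unless those guides have fewer than 10 reads in both arms. There we will score template-strand guides separately, as partial knockdowns, against intergenic guides, leaving flat results unresolved. Direction depends on gene and drug, and fewer treated doublings may mimic protection. Gains will therefore go to colony counts, with and without antibiotic, alongside a non-targeting strain.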